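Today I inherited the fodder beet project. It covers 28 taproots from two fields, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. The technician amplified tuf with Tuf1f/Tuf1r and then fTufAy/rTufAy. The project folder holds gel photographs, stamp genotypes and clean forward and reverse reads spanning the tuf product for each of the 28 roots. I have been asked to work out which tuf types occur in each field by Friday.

My first concern with beet is whether the tuf data cover all the infections. These primers can miss close to half of infected taproots. When that happens, I would take the weak and negative extracts through fusAF1/tufBR1 and then fusAF2/tufBR1. Here, though, I have 28 infected roots and 28 clean tuf sequences, so another primer system would have nothing to recover.

Those sequences also settle the types. If I were relying on HpaII patterns, I would need a separate TaiI digest to avoid counting tuf-d as tuf-b. Reads show that difference directly, and they separate tuf-b1 from tuf-b2 as well.

I can therefore do the ordinary analysis without ordering anything. I will assemble each read pair, remove the primer ends and align the consensus sequences with tuf-a, tuf-b1, tuf-b2 and tuf-d references. I will inspect the traces at the distinguishing positions and look again at any tuf-d root whose stamp genotype is not STOL. Then I will count types by field, noting that the standard primers served for every root.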